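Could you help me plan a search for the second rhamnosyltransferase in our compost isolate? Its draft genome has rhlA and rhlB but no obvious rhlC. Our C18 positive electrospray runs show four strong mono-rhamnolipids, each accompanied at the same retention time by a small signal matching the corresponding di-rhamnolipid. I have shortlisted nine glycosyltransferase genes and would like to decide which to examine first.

The usual approach is to accept the masses as proof of production and rank genes by homology, but your second sugar may have been attached inside the spectrometer. Mono-rhamnolipids can apparently acquire rhamnose during electrospray, giving ions that pass accurate mass and MS/MS checks.

Before ranking anything, superimpose the chromatograms of each pair differing by 146.0579 Da. Look for a separate di-rhamnolipid peak, normally earlier. If the small signal merely follows the large one's apex and outline, provisionally assign one mono-rhamnolipid. Do not assume that the large signal is its fragment.

Next, run mono- and di-rhamnolipid standards to compare retention and confirm that your gradient separates them. Match the pure mono standard's concentration to your extract and look for the heavier ion. This control matters because the addition mechanism is unproven and real di-rhamnolipids can also lose sugar.

Pursue the nine genes if a distinct di-rhamnolipid peak holds up. Otherwise, these data give no reason to propose a missing enzyme, although they cannot exclude production under other conditions.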